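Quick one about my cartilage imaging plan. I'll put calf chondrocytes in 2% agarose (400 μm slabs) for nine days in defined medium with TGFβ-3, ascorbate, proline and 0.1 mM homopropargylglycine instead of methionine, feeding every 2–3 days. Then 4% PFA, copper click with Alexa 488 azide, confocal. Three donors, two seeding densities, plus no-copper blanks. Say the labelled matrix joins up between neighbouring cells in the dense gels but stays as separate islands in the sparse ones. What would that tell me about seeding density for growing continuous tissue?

It would tell you that, in these conditions, the higher density gives you a connected network of new matrix protein by day nine and the lower one doesn't. If that holds across all three donors, dense seeding is the better choice for getting continuous tissue early.

The reason is mostly geometry. Chondrocytes in agarose deposit matrix close to themselves and build outward, so closer neighbours meet sooner. Spacing goes with the inverse cube root of density, so eight times as many cells roughly halves the distance between their centres. The dense gels needn't be making more matrix per cell, and the sparse ones may join up later.

Replacing methionine with HPG for nine days could slow synthesis somewhat, but both densities get the same medium, so that should affect when the islands meet without reversing the ranking. Your slabs are also thin enough for nutrients and click reagents to reach throughout.

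To put a number on it, compare the fraction of labelled matrix in the largest connected cluster in matched z-stacks.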